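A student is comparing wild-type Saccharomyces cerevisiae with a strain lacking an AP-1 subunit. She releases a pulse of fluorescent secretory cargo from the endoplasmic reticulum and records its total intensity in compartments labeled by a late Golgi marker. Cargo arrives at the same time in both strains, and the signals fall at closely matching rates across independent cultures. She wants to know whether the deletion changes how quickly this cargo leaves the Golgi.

1. What is the usual analysis, and when does it fail?

One compares fluorescence decay rates. In mammalian cells, microtubule-dependent, apparently unsorted tubules can keep draining the Golgi after AP-1 loss, disguising a defect.

2. Does that concern apply here?

It does not. She uses budding yeast, whose secretory carriers travel on actin cables without needing microtubules, so a nocodazole comparison is unnecessary.

3. How should she proceed?

She should fit F(t) = A·exp(−t/τ) + C from the peak and compare τ between strains. Matching values mean that the deletion does not detectably slow exit.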